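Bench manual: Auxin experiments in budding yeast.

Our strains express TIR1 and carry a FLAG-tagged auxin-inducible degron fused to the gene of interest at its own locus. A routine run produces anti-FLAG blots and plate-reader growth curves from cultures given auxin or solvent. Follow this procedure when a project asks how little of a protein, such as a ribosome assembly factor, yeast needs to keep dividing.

A degron fusion can change a protein's abundance before auxin is added, and anti-FLAG cannot compare that abundance with the untagged original. The size and direction of any shift must be measured for each gene.

1. Grow the untagged TIR1 parent and independent degron clones with and without auxin, in at least three biological replicates. This separates the effects of editing and treatment.

2. Harvest at matched density and quantify the protein with a native-protein antibody or targeted mass spectrometry, normalising for loading. Both assays can detect it in the parent. RNA measurements would miss altered protein turnover.

3. Calculate B = untreated fusion / untreated parent, r = treated fusion / untreated fusion, and W = B × r. Report each with uncertainty. W is the share of normal protein left, so a halved baseline cut to a fifth leaves a tenth.

4. Confirm that auxin leaves parental abundance and growth unchanged, to exclude side effects.

5. Read all four growth curves against B and W. Poor growth without auxin may reflect the edit, while W near one calls for stronger depletion. Even at low W, healthy growth does not prove dispensability.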